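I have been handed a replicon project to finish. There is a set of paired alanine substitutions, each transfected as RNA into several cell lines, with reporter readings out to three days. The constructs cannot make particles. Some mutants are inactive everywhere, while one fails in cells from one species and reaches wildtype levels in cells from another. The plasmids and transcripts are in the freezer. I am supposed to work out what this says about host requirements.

My first impulse is to write that the second species does not need those residues. That assumes the light comes from mutant RNA, and all I know is that mutant RNA went in. The polymerase makes mistakes, and a restored wildtype genome could dominate by 48 to 72 hours without any spread. The dead control cannot warn me, since it copies nothing, and replicates could simply replay the selection. So I need the sequence from the bright cells before I think about mechanisms.

1. I will transfect again, reserve some transcript, and pair reporter readings with RNA harvests at 4, 12, 24, 48 and 72 hours.
2. I will remove template DNA and amplify across the substitutions by RT-PCR, with a no-RT control. The input and everything with signal get sequenced.
3. I will open the traces myself, because base calls conceal mixtures and partial revertants. At every altered position I want wildtype peak height over summed heights, remembering that I may miss anything below 10 to 20 percent.
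4. I will check that replicon RNA is well above the polymerase-dead level. If it is not, I could be reading leftovers and will need later samples or the negative strand.

If wildtype gains ground, I will record reversion, conclude that the substitutions hurt in both species, and drop those readings as fitness estimates. I will also repeat from a freshly isolated, verified clone, since a trace of wildtype contamination would look alike, especially if reverting takes several base changes.

If the alanines hold, I will sequence overlapping amplicons across the replicon for compensatory changes. Only stable sequence plus wildtype-like early kinetics earns the word "tolerated." Even then I must compare wildtype amplification between lines, as a poorer line could push a general defect below detection.

The evidence for takeover is too slim to tell me the odds here. The mutants that are inactive everywhere can skip all this and go for protein stability tests.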